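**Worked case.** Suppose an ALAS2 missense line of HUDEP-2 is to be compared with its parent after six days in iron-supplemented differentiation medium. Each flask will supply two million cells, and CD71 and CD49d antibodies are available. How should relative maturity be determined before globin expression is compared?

Both available markers are exposed to one metabolic lesion. Measurements with a common vulnerability tend to err together, which makes the error convincing. In airway videos, ciliary beat frequency and moving area can both stay substantial in largely dead tissue, possibly because both pick up floating debris.

Here, heme deficiency with iron loading can lower both markers in cells that are less mature, although the evidence is sparse and the mechanism unsettled. A lagging mutant would seem advanced.

CD49d therefore cannot corroborate CD71. Rank the cultures from blinded May-Grünwald-Giemsa cytospins, weighting nuclear condensation and size over color. Restage after differentiation with 1 mM 5-aminolevulinic acid, which should relieve a heme-dependent defect. Compare globin against unsorted wild type harvested earlier, near day 4.5, and no more mature by morphology than the mutant.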